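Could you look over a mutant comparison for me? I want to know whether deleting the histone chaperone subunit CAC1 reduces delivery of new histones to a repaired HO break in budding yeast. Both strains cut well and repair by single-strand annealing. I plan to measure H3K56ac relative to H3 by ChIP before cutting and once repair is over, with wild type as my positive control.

Your positive control will probably be flat, leaving nothing for the mutant to reduce. Sirtuins seem to strip K56 acetylation soon after deposition, and checkpoint activation does not reliably protect it.

Grow each strain with and without 25 mM nicotinamide to inhibit them, adding it before reassembly and maintaining it throughout. Also replace your endpoint with a time course, since the rise is short-lived even with the drug. Track cutting and repair in all four cultures and cluster samples around product formation in each. Otherwise, a delayed peak could look like a missing one.

From each chromatin preparation, obtain R = (H3K56ac IP/input)/(H3 IP/input) about 0.6 kb from the break and at an uncut locus. Plot these separately against their precut values, and blot Rad53 for drug effects on the checkpoint.

This behavior has little testing across strains, so first confirm a local pulse in your treated wild type. Only then compare the mutant's pulse, using total H3 recovery to decide whether assembly itself is impaired.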